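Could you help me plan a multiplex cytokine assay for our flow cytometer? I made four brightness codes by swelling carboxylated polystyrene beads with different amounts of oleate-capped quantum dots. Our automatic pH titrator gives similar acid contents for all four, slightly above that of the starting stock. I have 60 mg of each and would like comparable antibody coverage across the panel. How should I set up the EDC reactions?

First measure how much each code can couple. These dots gather at the bead surface and probably block carboxyls, while their oleate appears to add acid that only protons reach. Matching titrations can therefore hide unequal capacities, perhaps only a third of the original. That estimate rests on limited evidence, so test every code alongside the starting stock, in replicate.

1. Activate 5 mg for an hour with excess EDC/sulfo-NHS in MES, pH 5.
2. React overnight with the cleavable amine N-APPA in phosphate, pH 8, including a higher dose to confirm saturation.
3. Wash out free reporter and treat with 4 mM TCEP for 45 minutes.
4. Pellet, wash twice and pool the supernatants. Read the released 2-thiopyridone at 343 nm, free of bead scattering and dot absorbance.

Capacity in nmol/mg is 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V in mL, path l in cm and mass m in mg. Antibodies reach fewer sites, so treat each value as a ceiling and optimize antibody input code by code.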